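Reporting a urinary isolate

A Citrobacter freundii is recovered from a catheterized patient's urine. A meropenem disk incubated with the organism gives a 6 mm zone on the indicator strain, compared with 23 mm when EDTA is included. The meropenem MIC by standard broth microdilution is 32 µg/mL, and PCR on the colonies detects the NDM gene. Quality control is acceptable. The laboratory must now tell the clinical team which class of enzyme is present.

Report a metallo-β-lactamase producer and apply the usual infection precautions. The disk was inactivated, and the 17 mm gain with EDTA exceeds the required 5 mm.

This pattern can mislead in carbapenem-susceptible isolates lacking a carbapenemase gene. There, a heavy inoculum may let a weak chromosomal serine enzyme consume the drug, while EDTA possibly suppresses the cells themselves. This organism, however, is resistant at the standard inoculum and carries NDM. Resistance and genotype agree with the disks, so further inhibitor testing is unnecessary.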